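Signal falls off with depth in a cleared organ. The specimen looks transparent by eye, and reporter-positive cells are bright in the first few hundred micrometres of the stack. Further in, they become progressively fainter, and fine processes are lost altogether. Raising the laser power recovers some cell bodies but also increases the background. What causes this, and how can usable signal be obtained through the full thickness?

The likeliest cause is residual refractive index mismatch, which blurs the focus at depth even in tissue that looks transparent. Fine processes disappear first, and extra power cannot restore the focus. Check these in order:

1. Optical mismatch makes deep cells look axially stretched. Use an objective suited to the medium, adjust its correction collar on a deep feature, and equilibrate for another one to two days in fresh matching solution.
2. Incomplete clearing leaves a hazy core. Extend delipidation, adding decolourisation if blood pigment remains.
3. Poor antibody penetration, if the reporter was stained, produces a bright shell. Stain for longer, replenish the antibody, or use nanobodies.

For a quick distinction, cut through a spare specimen and image the exposed centre. If it is now bright, the loss is optical. If it stays dim, suspect labelling or poor fixation of the core, which perfusion should improve.

Once the image is sharp, ramp laser power with depth to offset the remaining attenuation, bearing in mind that this complicates intensity comparisons. Far-red labels also help by reducing scattering and autofluorescence. If the centre remains out of reach, image from opposite sides and fuse the stacks, or cut 1 mm slabs.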